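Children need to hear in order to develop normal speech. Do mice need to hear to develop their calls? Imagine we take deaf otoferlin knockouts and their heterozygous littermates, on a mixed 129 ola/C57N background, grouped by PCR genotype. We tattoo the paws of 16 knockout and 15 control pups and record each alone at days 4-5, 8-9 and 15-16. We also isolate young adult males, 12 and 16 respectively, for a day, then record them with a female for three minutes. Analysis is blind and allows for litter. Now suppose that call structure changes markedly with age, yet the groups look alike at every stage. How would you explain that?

I first ask whether the groups really differ in hearing. Without otoferlin, inner hair cells barely release transmitter, so knockouts are profoundly deaf, even to their own bone-conducted calls. One working copy supports essentially normal hearing. These backgrounds can carry age-related hearing loss, but it would have to be early and severe to erase the contrast in young animals. Likewise, an occasional PCR error would only slightly dilute a difference, and hiding a large one would take many. Neither seems likely, and auditory brainstem responses could confirm the contrast.

I then ask what else differs. Littermates share mothers and, on average, genetic background, while tattooing and isolation apply to both groups. I see no reason for these to offset an effect of deafness. However, even normal pups hear little before about days 10 to 12, so the first two recordings mainly show that the mutation does not itself disturb calling. The real test comes from days 15 to 16 and especially the adults, whose controls have had weeks of hearing, and those groups match too.

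I would conclude that mice do not need hearing to develop the call structure measured here. Their calls arise from largely innate midbrain and brainstem motor programs, and change with age as the larynx, breathing, neural circuits and hormones mature, and as the context shifts from pup isolation to courtship. Subtle effects of hearing remain possible, but these calls do not depend on imitation and auditory feedback as children's speech does.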